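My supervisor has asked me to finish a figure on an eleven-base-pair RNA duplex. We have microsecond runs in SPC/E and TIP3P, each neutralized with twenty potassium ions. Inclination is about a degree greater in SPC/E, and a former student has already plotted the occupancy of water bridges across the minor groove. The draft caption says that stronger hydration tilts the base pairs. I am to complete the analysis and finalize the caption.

Ordinarily one would regress inclination on bridge occupancy and stop, but even a tight fit would leave the cause open. Bridges might simply form more easily in a helix that something else has compacted. Our twenty ions are also probably different particles in the two runs. In one common family, K⁺ has a radius parameter of 1.59 Å and a well depth of 0.43 kcal/mol for SPC/E, against 1.71 Å and 0.19 kcal/mol for TIP3P. The former binds more to phosphates and the major groove, which likely explains most of the extra inclination.

The decisive job is therefore to add SPC/E with TIP3P's potassium and TIP3P with SPC/E's potassium, purely as controls. All four systems need the same box and the same twenty ions, since a much larger box can halve the contact count.

For each system, I will average inclination over the central seven pairs. Frayed ends would contaminate a whole-helix average or an end-to-end distance. Independent repeats will show whether I can resolve a few tenths of a degree.

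Let a be SPC/E with its own ions, b be SPC/E with borrowed ions, c be TIP3P with borrowed ions, and d be TIP3P with its own. Ions contribute [(a − b) + (c − d)]/2, and water contributes (a − d) minus that amount. Should a − b and c − d differ by more than the noise, I must describe a water–ion interaction.

Next I will histogram each cation's distance to its nearest RNA atom and count the shells at the minima, around 3.5 and 6.3 Å. I want to see whether extra contacts and extra inclination both travel with the SPC/E potassium.

Little has been tested across sequences or RNA force fields, and water can still contribute. For now, the caption will name ion parameters only as the likely main cause.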